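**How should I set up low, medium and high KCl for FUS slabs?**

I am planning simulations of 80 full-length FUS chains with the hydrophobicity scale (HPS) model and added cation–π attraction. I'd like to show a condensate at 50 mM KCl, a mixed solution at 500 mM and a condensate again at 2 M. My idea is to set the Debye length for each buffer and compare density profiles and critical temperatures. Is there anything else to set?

**Best answer**

Yes. The most important change is to multiply the Coulomb term by four for your low-salt state.

At its default weight, that term has almost no influence on the critical temperature (Tc) of full-length FUS in this model. Take it out and Tc stays the same within statistical error. Double it and little happens. Shortening the Debye length merely weakens the same term, so it won't give you the dissolution that real FUS shows above about 125 mM KCl.

1. Write the energy as U = U_HPS + U_cation–π + χU_DH, with U_DH being the Debye–Hückel Coulomb term. Keep the cation–π part, because without it the prion-like domain (residues 1–163) gets a higher Tc than the full protein, which reverses the experimental order.

2. Set χ = 4 for low salt. Apply it to the energy prefactor alone, and keep the low-salt screening length in all three states. Don't multiply each charge by four, since that would scale the energy by sixteen.

3. Determine the reference Tc from replicate slabs at several temperatures. It should come out some 4% higher than at χ = 1, with the full protein still above its prion-like domain.

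4. Equilibrate the reference condensate at 400 K. This is a model temperature just under the reference Tc.

5. For intermediate salt, stay at 400 K and lower χ to 2. The condensate dissolves.

6. For high salt, use χ = 1 and strengthen the hydrophobic attraction by 10%, including that of the cation–π pairs. The condensate forms again.

These are empirical settings with no calibration to KCl concentration. They also leave the real mechanism undecided, since any small loss of attraction can melt a slab so near Tc, and real salt may act through omitted effects such as ion binding. Run the three states, and label your panels "low," "intermediate" and "high" salt with the parameters listed underneath.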